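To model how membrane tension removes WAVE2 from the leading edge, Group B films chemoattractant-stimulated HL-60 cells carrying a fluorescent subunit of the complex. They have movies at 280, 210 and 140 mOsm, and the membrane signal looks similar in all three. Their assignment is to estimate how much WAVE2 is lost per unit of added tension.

**1. Stimulated HL-60 cells can hold tension steady when osmolarity is halved. What follows?**

All three conditions may share one tension, so treating dilution as tension could falsely make WAVE2 look insensitive.

**2. What must precede fitting?**

Extend the series to 70 mOsm at constant chemoattractant, where tension should rise and polarity collapse. Measure each cell's tether force before and five minutes after dilution. Fit against measured tension, which scales with force squared.

**3. Is that dose universal?**

No. Findings vary among laboratories, so locate the force increase in your own cells.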